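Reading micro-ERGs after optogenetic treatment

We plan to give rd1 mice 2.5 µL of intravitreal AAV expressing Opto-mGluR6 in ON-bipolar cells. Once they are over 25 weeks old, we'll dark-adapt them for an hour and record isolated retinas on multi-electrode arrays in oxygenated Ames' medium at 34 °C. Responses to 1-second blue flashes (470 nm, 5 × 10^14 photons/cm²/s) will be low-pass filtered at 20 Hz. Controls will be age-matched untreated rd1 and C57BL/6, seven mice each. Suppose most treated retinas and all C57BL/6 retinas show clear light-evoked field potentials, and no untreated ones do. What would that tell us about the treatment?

The micro-ERG is a slow field potential that normally reflects photoreceptor and bipolar cell activity, so the question is whether surviving photoreceptors could produce it in the treated retinas. In rd1 mice, rods are almost entirely lost within the first month. Some cone cell bodies persist much longer, but by 25 weeks they are sparse and lack normal outer segments, leaving very little capacity to drive a field potential.

The untreated rd1 mice test this directly. They have the same mutation and age, and receive the same dark adaptation and bright flash, yet none of the seven responds. Residual cones would have to function in most treated animals and in no controls, and a single injection is very unlikely to preserve that much function in so severe a degeneration. The flat control recordings also exclude a light artefact at the electrodes, while the C57BL/6 responses confirm that the preparation and recording conditions work. Melanopsin ganglion cells are present in both rd1 groups, so they cannot explain the difference either. A few non-responders among treated retinas would be unsurprising, given how unevenly intravitreal AAV transduces bipolar cells.

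The result would be good evidence that the treatment restores light-evoked electrical responses in most of these severely degenerated retinas, as expected if Opto-mGluR6 makes ON-bipolar cells directly light-sensitive. It would demonstrate functional rescue at the retinal level, at the light intensity you tested.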